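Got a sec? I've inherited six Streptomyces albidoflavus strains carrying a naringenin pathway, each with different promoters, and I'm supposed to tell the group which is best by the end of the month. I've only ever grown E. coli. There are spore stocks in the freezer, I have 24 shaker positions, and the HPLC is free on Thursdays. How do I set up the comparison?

Run all six side by side in four flasks each, then repeat with fresh precultures, ranking on naringenin titer.

1. This week, streak the stocks on mannitol soy agar at 30 °C to check purity, and count viable spores by dilution plating. Check whether any promoter needs an inducer or any construct needs selection.
2. Start separate precultures for each replicate, using about 10⁷ spores in 25 mL tryptic soy broth. Allow two days at 30 °C and 250 rpm.
3. Inoculate at 5% into 50 mL of your group's production medium, or R5A, in 250 mL baffled flasks. Randomize positions. If you have the empty parent, run triplicates and include it as a control.
4. Freeze 1 mL of whole broth on days 3, 5 and 7, so that Thursdays don't dictate sampling. Measure final dry weight, since clumps make OD unreliable.
5. Extract twice with an equal volume of ethyl acetate, dry, and redissolve in methanol.
6. Run on C18 with a water and acetonitrile gradient containing 0.1% formic acid, reading at 290 nm against naringenin standards.

Even constitutive promoters can differ in timing, so compare each strain on its best day, and extend the repeat if any is still climbing at day 7.

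Report titer and yield per gram of biomass, with their spread and the harvest day. If time gets tight, repeat only the top three. Pellets in clear broth are normal, so sample with wide-bore tips, and check any uniformly cloudy flask for contamination.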